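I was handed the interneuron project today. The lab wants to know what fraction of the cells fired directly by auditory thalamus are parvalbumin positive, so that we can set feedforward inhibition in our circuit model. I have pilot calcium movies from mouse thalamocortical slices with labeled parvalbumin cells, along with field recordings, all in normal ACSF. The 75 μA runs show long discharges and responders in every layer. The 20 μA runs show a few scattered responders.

My fraction depends on who gets into the denominator. The strong runs include cells recruited by UP states, and imaging is too slow to separate those network spikes from direct ones. The weak runs are no refuge, because UP states often ignite before short-latency spiking appears. I would be building the model on a few unusually excitable cells. That ordering is not firmly established, so I will run an intensity series.

I need new movies with strong input and a quiet network. For each slice, I will find a current at which four pulses at 40 Hz reliably trigger UP states in normal ACSF, yet trigger none in 4 mM CaCl₂ and 4.2 mM MgCl₂ without phosphate or sulfate. Only if the early field potential holds steady will I map there, averaging nine or more trials before checking washout.

Then I can divide labeled responders by all responders, excluding antidromic cells that survive CNQX plus APV. I should patch both cell classes to check latency and detection, since raised thresholds or faint signals could skew the ratio.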